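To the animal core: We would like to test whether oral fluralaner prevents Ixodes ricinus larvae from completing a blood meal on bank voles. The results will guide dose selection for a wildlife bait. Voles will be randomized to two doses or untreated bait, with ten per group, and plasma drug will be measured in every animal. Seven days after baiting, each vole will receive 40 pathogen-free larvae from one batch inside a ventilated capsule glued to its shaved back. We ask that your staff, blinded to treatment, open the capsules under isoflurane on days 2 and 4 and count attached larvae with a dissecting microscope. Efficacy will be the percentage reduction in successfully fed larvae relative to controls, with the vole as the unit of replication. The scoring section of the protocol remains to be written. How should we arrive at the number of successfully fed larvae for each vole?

Fluralaner reaches a tick through feeding, so I expect larvae to attach to treated and untreated voles alike. The difference should appear afterward, when poisoned larvae die, sometimes still anchored in the skin, while healthy ones engorge and let go.

That makes the timing of the counts important. Ixodes ricinus larvae usually feed for about two to four days, so on a control vole the attached count should rise early and then fall as feeding succeeds. On day 2 the groups could look similar, and by day 4 a treated vole could carry more attached larvae than a control. Attached counts could therefore make an effective dose look useless. Subtracting day 4 from day 2 does not rescue them, since a larva that disappears from the skin may have either fed or died and fallen off.

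The capsule solves this, because it keeps the detached larvae where we can examine them. A replete larva is swollen and rounded, and should be easy to distinguish from a flat or shriveled one. Partly fed larvae require some judgment, but blinding keeps that from favoring a group. The capsule also largely removes grooming losses, the single batch limits differences in tick vigor, and plasma measurements will reveal poor bait intake. I would not require molting, which takes weeks and adds later mortality to a question about completing the meal.

I am confident that the right score is the cumulative number of fully engorged, detached larvae recovered from each vole's capsule. At each opening, staff should remove and classify all loose larvae as fully engorged, partly fed or unfed, noting whether they are alive, and leave attached ones in place as a separate count. Efficacy is then 100 times one minus the ratio of the treated mean to the control mean, using one total per vole.

I would write in two precautions. If live larvae remain attached on day 4, continue daily collections in all groups until they drop or die, so that delayed feeding is not scored as prevention. Also reconcile each vole's counts against the 40 applied, reporting missing larvae separately so that a leaking capsule does not pass for drug action.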